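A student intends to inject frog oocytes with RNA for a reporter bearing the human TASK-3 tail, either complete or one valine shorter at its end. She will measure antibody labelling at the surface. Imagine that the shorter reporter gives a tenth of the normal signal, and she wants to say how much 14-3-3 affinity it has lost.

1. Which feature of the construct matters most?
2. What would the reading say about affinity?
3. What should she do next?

1. The missing valine directly follows the serine that must be phosphorylated, and deleting it impairs phosphorylation as well as binding.

2. It cannot give an affinity. Despite poor surface expression, the phosphorylated mutant binds most isoforms at low micromolar concentrations, severalfold to roughly twentyfold more weakly than normal.

3. She should measure reporter phosphorylation on a Phostag gel, with and without phosphatase. Separately, she should titrate both synthetic phosphopeptides by fluorescence polarization with several isoforms, since sigma alone misses the mutant's binding, and report each mutant-to-parent Kd ratio as the loss.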